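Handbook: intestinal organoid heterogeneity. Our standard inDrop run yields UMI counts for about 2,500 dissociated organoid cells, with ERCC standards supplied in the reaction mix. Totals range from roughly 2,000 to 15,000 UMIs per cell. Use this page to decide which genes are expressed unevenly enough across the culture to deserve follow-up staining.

These are droplet UMI counts, so endogenous technical noise should be almost Poisson at a given depth.

1. Discard ERCC rows, since their scatter can exaggerate that noise.
2. Sum each cell's endogenous UMIs as N to account for depth.
3. From gene counts k in n cells, obtain M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1).
4. Shortlist genes whose V/M exceeds ratios simulated from Poisson(NM). Fit no curve, since fitting absorbs signal.
5. Confirm V ≈ M using encapsulated organoid RNA, since not every lab finds this behaviour.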